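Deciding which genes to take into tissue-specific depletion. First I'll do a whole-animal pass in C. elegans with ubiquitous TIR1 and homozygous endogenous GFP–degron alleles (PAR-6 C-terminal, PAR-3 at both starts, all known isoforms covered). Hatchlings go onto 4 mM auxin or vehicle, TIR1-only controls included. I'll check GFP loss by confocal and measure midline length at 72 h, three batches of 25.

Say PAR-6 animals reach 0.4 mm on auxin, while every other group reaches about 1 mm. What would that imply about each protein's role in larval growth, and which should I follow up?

My first question is whether the tags themselves harm the proteins. To explain a 0.4 mm animal, that damage should also show on vehicle, yet both tagged strains reach about 1 mm, a normal adult length. The TIR1-only animals likewise rule out auxin toxicity of that size.

Next I wonder whether residual PAR-3 could hide a requirement. Tagging both starts closes the obvious escape through an untagged isoform, and degradation usually takes hours at most, against three days of growth. If confocal shows GFP loss, particularly in the epidermis and intestine, an undetectable remnant would have to support completely normal length. I can't exclude that, but it is the less likely reading.

I would conclude that PAR-6 is required for larval growth, while PAR-3 is largely dispensable for it after hatching under these conditions. That suggests PAR-6 does this job without its usual partner, though PAR-3 may have roles that length doesn't report. I would take PAR-6 into tissue-specific depletion, starting with epidermal and intestinal TIR1, since defects in moulting or nutrition could each stunt growth, and try the pharynx if neither reproduces the phenotype.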